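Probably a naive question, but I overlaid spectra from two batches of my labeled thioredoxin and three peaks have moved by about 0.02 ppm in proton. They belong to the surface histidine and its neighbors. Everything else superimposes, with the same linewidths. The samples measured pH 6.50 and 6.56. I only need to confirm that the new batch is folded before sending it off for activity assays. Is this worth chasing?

No, your new batch is folded, and you can send it off. Histidine titrates near pH 6.5, so a difference of 0.06 units changes its protonation by about three percentage points, enough to move its peak and its neighbors by 0.02 ppm. Misfolding or aggregation would alter positions or linewidths across the spectrum, and yours otherwise superimposes.

Just save the overlay with both pH values noted. If you ever need a closer match, dialyze both batches in the same beaker of buffer.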